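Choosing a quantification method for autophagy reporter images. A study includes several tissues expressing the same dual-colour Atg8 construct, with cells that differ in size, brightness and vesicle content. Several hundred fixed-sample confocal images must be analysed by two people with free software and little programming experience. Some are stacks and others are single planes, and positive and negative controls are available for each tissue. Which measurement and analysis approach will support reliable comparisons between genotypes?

I'd use Fiji with one recorded batch macro to measure puncta per cell, taking the red-only fraction of Atg8 puncta as the main readout. Report puncta area as a fraction of cytoplasm alongside it, since a ratio alone hides changes in abundance. Compare genotypes with their controls within each tissue and imaging session.

Outline cells by hand or from an independent marker, so dim cells aren't lost. Subtract background with a rolling ball larger than your biggest vesicle, smooth with a Gaussian of about one pixel, threshold red, and run Analyze Particles. Then measure green within each object against its local background. Tune the settings on each tissue's positive and negative controls, then lock them. Where vesicles merge, use area instead of counts.

For consistency, take one plane from each stack by a fixed rule, such as the nuclear midplane. Maximum projections create false overlap between colours.

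Blind the filenames, have both people score the same twenty images to check agreement, and save mask overlays for inspection. Average cells within each animal and use animals as your replicates.

CellProfiler is an equally good choice if cells segment automatically and you prefer a pipeline without code. Add ilastik if thresholding cannot separate your controls. If puncta cannot be resolved at all, fall back on whole-cell green/red ratios acquired at identical settings.

If your tissues include Drosophila garland nephrocytes, puncta and ratios can both mislead there, as the reporter seems to be degraded rapidly and mCherry is irregular. Measure mean whole-cell GFP relative to controls instead, reading lower as more autophagy. This may not hold in every setup, so first check that induction dims your controls and a block brightens them.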